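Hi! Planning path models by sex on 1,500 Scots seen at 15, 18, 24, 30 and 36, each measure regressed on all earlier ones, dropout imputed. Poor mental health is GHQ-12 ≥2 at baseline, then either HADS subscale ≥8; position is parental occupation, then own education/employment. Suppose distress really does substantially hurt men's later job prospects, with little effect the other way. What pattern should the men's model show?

Your cross-lagged paths respond to whether men above a symptom threshold later hold a worse position than men with otherwise similar measured histories. If distress had no effect, you would mainly see each measure predicting itself, with small cross-paths.

The cut-offs could hide some signal, because they group mild, passing symptoms with severe illness. That usually weakens associations. To reverse your pattern, it would have to erase a substantial effect while creating one in the opposite direction. Imperfect adjustment for earlier distress could leave a small spurious path from position to symptoms, but with roughly 750 men and thresholds that many will cross, a reversal is unlikely.

The measures also change after 15, from GHQ to HADS and from parental to own position. This will weaken the first stability paths, and position at 18 is still unsettled, but the adult waves provide comparable measurements.

You should therefore see a health selection pattern: poor mental health predicts worse subsequent education or employment after adjustment for earlier position, while paths from position to later mental health are small and mostly compatible with zero. Both measures should also show continuity over time. Expect the clearest effects between adjacent adult waves, somewhat attenuated and not necessarily significant at every step. Direct paths from adolescent distress to position at 36 may be small because the effect passes through intervening waves, so examine the total effects too.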